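A diagnostic antibody cocktail is supposed to reveal which respiratory complexes a patient's cells lack. It represents complex IV by a single subunit. When mitochondrial ribosomes are defective, that subunit can stay abundant, possibly because a little synthesis sustains it, even though the complex has lost activity.

Now consider lipid vesicles built to make ATP. Add the electron-transfer enzyme ETF:QO after they have formed, and they consume oxygen nicely while making ATP poorly, probably because protons escape. The mechanisms differ, but each measurement confirms one requirement and gets read as confirming them all.

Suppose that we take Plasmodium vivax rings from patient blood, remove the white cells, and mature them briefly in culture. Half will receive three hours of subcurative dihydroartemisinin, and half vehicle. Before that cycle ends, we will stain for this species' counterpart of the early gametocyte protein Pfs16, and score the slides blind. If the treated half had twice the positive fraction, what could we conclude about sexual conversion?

The stained protein corresponds to the surviving subunit or the oxygen trace, and a developing gametocyte to the function that nobody measured. We would risk announcing that treatment drives sexual development when it had only changed a marker.

In Plasmodium falciparum, pulsed rings can show more Pfs16 positivity within the cycle and no detectable excess of gametocytes. The evidence is slim, and for vivax it gives us only a reason to check.

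For falciparum, you block multiplication with N-acetylglucosamine, count unmistakable gametocytes on day 4, and express that gametocytaemia as a percentage of each arm's day-1 parasitaemia. Vivax gametocytes are rounded, develop faster and are difficult to maintain in culture, so you must establish suitable timing and morphological criteria, or validate an independent reporter. Then compare treated-to-control ratios between the readouts. Until the second agrees, report increased marker positivity, with conversion unconfirmed.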